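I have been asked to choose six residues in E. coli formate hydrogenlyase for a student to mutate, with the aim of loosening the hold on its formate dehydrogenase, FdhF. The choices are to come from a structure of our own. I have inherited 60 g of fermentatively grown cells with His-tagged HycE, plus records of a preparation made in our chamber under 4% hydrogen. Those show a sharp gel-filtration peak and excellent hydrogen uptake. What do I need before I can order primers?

I should purify a fresh batch in air and stay in air until the grids are frozen. My residue list depends on seeing FdhF bound, and purification under hydrogen strips away nearly all of it. The inherited records cannot reassure me, since the complex runs cleanly and takes up hydrogen without that subunit. Reduction by hydrogen may weaken the attachment, although this is unproven.

I will start with 15 g of cells, extract the membranes with LMNG, capture HycE on nickel and take the earlier of the two main gel-filtration species. I will pool only where an 80 kDa band travels with the Hyc subunits, confirm it by mass spectrometry and measure the yield before thawing more. Only some particles will carry FdhF, so I must allow for sorting them.

Air will cut hydrogen uptake roughly 20-fold and may damage the [NiFe] site and membrane junction, so I will avoid picking residues there. My six will come from where FdhF meets HycB and HycF, labelled as contacts of the air-exposed complex.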